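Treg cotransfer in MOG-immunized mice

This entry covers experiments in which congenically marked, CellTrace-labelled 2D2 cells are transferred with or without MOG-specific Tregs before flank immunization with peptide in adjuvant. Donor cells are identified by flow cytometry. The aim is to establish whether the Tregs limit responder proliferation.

A node sample misses every cell that has emigrated, and specific Tregs appear to delay emigration.

1. Harvest both groups daily, initially on days 3–5, because one harvest can show higher counts and greater dilution despite suppression.
2. Collect draining nodes, spleen and central nervous system, because divided responders travel.
3. Record dye profiles and bead-based counts, excluding Tregs, because percentages depend on other cells.
4. Interpret all sites together, because a node surplus with deficits elsewhere suggests retention. Reduced dilution with widespread deficits and unchanged apoptosis supports suppressed proliferation.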